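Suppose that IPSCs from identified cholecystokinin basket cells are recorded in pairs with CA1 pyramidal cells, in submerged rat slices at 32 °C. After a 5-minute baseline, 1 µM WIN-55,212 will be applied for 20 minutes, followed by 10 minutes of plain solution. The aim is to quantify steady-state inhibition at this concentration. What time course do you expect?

Model answer. A lipophilic drug is being given at length, which tends to make its action persist, probably through accumulation in tissue. That is an avoidable cost when a response serves merely to label an input before another test. For that job, 2 minutes of WIN under fast perfusion can reverse in about 5 minutes.

Here, however, the steady-state effect is itself the measurement, and a brief pulse would probably underestimate it. The long application is right. Expect the IPSC to decline over several minutes, level off well below baseline, and recover little during the wash. Apply WIN as planned, and express the mean plateau amplitude, including failures, as a fraction of baseline.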